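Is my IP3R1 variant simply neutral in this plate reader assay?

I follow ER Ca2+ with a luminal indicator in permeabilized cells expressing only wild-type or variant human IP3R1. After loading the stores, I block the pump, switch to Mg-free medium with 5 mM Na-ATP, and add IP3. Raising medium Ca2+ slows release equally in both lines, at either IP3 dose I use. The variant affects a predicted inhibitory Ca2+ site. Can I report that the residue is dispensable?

Matching curves like these can arise either because the residue is unimportant or because saturating free ATP makes a faulty receptor shut down normally. Your release rates reflect channel opening, and your medium is far above the ATP EC50 of about 150 µM. Extra IP3 doses won't separate those explanations.

Load the stores as usual, then wash out the Mg-ATP thoroughly. Trigger release with 1 µM IP3 in Mg-free medium containing 100 µM Na-ATP, and keep neighboring wells at 5 mM. If Mg2+ has to remain, calculate free ATP instead of relying on the total.

Span 0.05 to 300 µM free Ca2+, with plenty of wells at 30, 100 and 300 µM, since less ATP shifts the response toward higher Ca2+. Include a suitable chelator and measure free Ca2+ in both media. Compare initial release rates at matched expression and store loading.

A variant that activates normally but keeps releasing where wild type slows has weakened inhibition. Support for the ATP effect comes from sparse single-channel work on one site, so let the paired wells test it in your assay.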